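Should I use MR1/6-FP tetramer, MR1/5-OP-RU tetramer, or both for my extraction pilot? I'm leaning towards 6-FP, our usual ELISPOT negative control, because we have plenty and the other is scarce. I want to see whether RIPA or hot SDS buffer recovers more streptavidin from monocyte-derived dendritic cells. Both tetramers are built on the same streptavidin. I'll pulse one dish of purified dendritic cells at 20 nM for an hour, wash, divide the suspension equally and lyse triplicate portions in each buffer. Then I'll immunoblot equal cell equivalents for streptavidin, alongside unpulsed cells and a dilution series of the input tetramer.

MR1/6-FP serves as a negative control because it generally fails to engage the MAIT cell receptor in the way that MR1/5-OP-RU does. That distinction matters when the readout depends on T cell recognition, as in an ELISPOT. Purified monocyte-derived dendritic cells have no such receptor, and they take up soluble protein largely through macropinocytosis and other endocytic routes. The small ligand buried in the MR1 groove is not expected to govern that uptake, so being negative in the ELISPOT gives no reason to expect a blank here.

The measured protein is streptavidin, which is the same in both reagents. Even if the ligand modestly affected MR1 stability or total uptake, one pulsed dish is being divided between the buffers, so both receive the same starting material. A few contaminating T cells would, if anything, favour 6-FP, since it is less likely to add receptor-bound tetramer to the signal.

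A one-hour pulse at 20 nM may give a faint band, but the scarce tetramer would face the same limit. The input dilution series will show whether the signal falls within a measurable range, and unpulsed cells will identify cross-reacting bands. Tetramer remaining on the cell surface would complicate a claim about internalization, but it is shared equally and does not invalidate a comparison of total recovery. Loading equal cell equivalents is also correct, because normalizing to protein would distort the result when the buffers extract different amounts of it.

Streptavidin can remain tetrameric in SDS without strong heating, which could make the two extracts migrate differently. Ordinary boiling of all samples and standards in loading buffer puts them on the same footing, and the issue is independent of the MR1 ligand.

Adding 5-OP-RU would thus consume a scarce reagent without informing the choice of buffer. Use the 6-FP tetramer alone and run the pilot as designed.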